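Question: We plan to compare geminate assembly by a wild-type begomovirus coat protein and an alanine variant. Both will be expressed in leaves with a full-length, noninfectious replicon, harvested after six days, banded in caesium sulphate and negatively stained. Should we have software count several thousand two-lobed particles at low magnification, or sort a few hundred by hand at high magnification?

Best answer: Your software would be deciding what a particle is from its silhouette. Whenever a mixture is scored that way, anything else with the same outline joins the count, and a larger sample only makes the wrong number more precise. Automated pollen scoring suffers from this when stained blobs, probably expelled cytoplasm, pass for viable grains and raise viability on slide after slide.

Your preparation has a known impostor too. Full-length DNA yields "doubles", two separate isometric shells lying together, probably tethered by shared DNA. A protein that cannot build the geminate interface can still make plenty of them, and they band like wild type because density mainly reflects the ratio of protein to DNA. The software and the gradient could therefore both pass a completely defective variant.

Sort by hand, and accept a pair as geminate only if a straight dividing line crosses its full width. Two rounded outlines without that line make a double. Fix your criteria on wild-type images, which will also contain doubles, then score blind, listing singles and unclear particles separately. Treat both preparations identically, since doubles seem to come apart easily. Report geminates both as a fraction of all classified particles and as a fraction of pairs.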